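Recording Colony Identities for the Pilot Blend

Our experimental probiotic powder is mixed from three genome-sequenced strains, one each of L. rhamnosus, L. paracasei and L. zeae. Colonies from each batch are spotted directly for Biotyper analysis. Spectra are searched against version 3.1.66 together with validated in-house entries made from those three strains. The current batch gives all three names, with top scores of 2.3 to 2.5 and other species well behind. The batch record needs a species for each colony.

An L. zeae call suggests L. rhamnosus when a directly spotted supplement isolate scores 1.7–2.0 against the stock library alone. Here the library contains the very strains in the powder, and the colonies match clearly. Record the names as reported.

1. Check that the run's calibration standard passed, because every score depends on accurate masses.
2. Read the ranked matches as usual. A strong top score with a clear lead over other species supports the identification, and this batch meets that condition.
3. Enter each top match, including L. zeae. That species is a known ingredient with its own validated entry, so these colonies need no additional PCR.
4. Record the score and both libraries, so that a reviewer can see what each name rests on.
5. Mark all three species as recovered, since each is represented by an identified colony.
6. In later batches, respot any colony giving a weak spectrum with 70% formic acid. This may improve the signal enough for a routine identification.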